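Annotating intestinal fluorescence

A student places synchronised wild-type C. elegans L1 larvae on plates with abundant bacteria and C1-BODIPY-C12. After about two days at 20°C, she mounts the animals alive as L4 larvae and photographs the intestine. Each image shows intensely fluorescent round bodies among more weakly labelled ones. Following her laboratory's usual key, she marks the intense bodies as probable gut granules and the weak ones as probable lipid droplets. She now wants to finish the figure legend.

Her key is appropriate. The interpretation of this dye depends on developmental stage, and the key would mislead in newly formed daf-2 dauers, whose bright bodies are mostly lipid droplets. There, one checks whether the pattern survives in a mutant without gut granules, such as glo-4.

These animals are L4 larvae, in which the fed dye labels gut granules strongly and droplets weakly. She should keep her annotations and write the legend as planned, recording the stage, the dye and the fact that the worms were labelled by feeding and imaged alive.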